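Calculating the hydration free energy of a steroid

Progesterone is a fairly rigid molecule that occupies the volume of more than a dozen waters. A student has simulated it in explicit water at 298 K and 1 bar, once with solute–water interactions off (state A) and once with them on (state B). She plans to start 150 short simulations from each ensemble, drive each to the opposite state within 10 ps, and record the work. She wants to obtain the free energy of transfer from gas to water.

The obvious choice, linear soft-core coupling, lets water remain inside the emerging steroid until late in the switch. Its abrupt expulsion dissipates work and makes the estimate less reliable. Enveloping distribution sampling supplies corrective feedback:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Here β = 1/kT. Writing ΔU = U_B−U_A, the weight on B's forces is λ_eff = λ/[λ + (1−λ)exp(sβ(ΔU−E))]. The sign of s is crucial. When s is negative, leftover water that holds ΔU above E raises this weight and opens the cavity sooner.

1. Retain soft-core Lennard-Jones and electrostatic terms, which the feedback complements.
2. Find the mean μ and standard deviation σ of ΔU in each equilibrated state. Use the same energy definitions as in the switches, and verify that singular overlaps do not dominate.
3. Define E(λ) = (1−λ)μ_A + λμ_B, so that the target advances steadily.
4. Choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Begin with α = −10 and tune it by pilot dissipation. Near zero, linear coupling returns, while very negative values squeeze the intermediate distributions too tightly.
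5. Advance λ at a constant rate in both directions. At each update, add the full change in U at fixed coordinates to the work, including the change in E.
6. Apply the Bennett acceptance ratio and add E(1) to the A-to-B result, since the final potential is U_B−E(1).
7. Compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 with a linear pilot. Plot ΔU and nearest solute–water distances against λ, looking for closer agreement between directions. A λ_eff that rises and falls can be normal.
8. Lengthen the switches if forward and negated backward work distributions scarcely overlap.

Around 10 ps is generally adequate, whereas 1 ps is unreliable on either path. Expect an accuracy gain of a couple of kJ/mol with standard soft-core settings, and possibly more with poor ones. Small solutes, purely electrostatic changes and equilibrium hydration calculations gain little. Support is limited to one force field, and protein–ligand binding is untested, so always run the pilot comparison.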